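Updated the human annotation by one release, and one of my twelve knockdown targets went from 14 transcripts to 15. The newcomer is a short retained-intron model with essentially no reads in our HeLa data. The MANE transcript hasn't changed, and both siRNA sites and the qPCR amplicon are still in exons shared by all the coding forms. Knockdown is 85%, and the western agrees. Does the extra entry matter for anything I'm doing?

No, it doesn't affect your experiment. Your siRNAs and amplicon still cover all the coding forms, the new model is essentially unexpressed in your cells, and the western independently supports the 85% knockdown. Short retained-intron entries are routinely added between releases.

Record the annotation release and the versioned MANE accession in your methods, use one release for all twelve targets, and carry on.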